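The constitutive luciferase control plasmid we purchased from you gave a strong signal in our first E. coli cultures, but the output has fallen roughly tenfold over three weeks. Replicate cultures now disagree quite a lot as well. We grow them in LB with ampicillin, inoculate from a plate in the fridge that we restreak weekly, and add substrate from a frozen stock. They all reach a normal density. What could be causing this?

The likeliest cause is that cells which have lost or mutated the plasmid are taking over. Constitutive luciferase is a burden, weekly restreaking gives dim variants time to spread, and ampicillin is quickly destroyed, so cultures still grow normally.

Retransform the original plasmid or streak from an early glycerol stock, using fresh plates and broth with 100 µg/mL carbenicillin, which is more stable. Freeze a bright clone immediately and start each experiment from a fresh streak of that stock.

Degraded substrate could also lower the signal, though it explains the scatter less well. To check, assay old and new cultures with both old and fresh substrate. If fresh substrate helps, switch to single-use aliquots stored dark at −80 °C. If everything stays dim, send us the readings and lot number.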